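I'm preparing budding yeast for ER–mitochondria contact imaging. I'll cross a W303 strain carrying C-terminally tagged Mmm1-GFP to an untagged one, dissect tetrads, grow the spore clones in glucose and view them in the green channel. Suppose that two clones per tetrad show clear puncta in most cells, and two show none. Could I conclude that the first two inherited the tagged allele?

You're classifying by one signal, which misleads when something outside the intended category carries it too. Antibody meant to remove CD4 T cells, for instance, can slow a mouse myeloma, probably because the tumour shares the target.

Some of your puncta may well be something other than contacts. Tagged Mmm1 forms foci without mitochondria or detectable ERMES partners in about a quarter of cells, which is why identifying contacts calls for Mdm12 or Mdm34 with a mitochondrial marker, or verification of each Mmm1 focus.

For that to spoil your conclusion, though, stray foci would have to appear in clones lacking the allele. They are themselves made of Mmm1-GFP, so they demonstrate inheritance just as well as real contacts do. Score the clones in the green channel as planned, and keep the two with puncta.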